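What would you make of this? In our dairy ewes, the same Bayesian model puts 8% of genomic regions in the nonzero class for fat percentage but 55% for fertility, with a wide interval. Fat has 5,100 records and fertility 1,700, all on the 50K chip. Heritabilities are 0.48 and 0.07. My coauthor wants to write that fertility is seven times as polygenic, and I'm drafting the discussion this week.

I'd read the 55% as showing that your data say little about fertility's architecture, and I wouldn't write that it is seven times as polygenic. Records multiplied by heritability give a rough guide to information: about 2,450 for fat and 120 for fertility, a twentyfold gap. With so little signal, the model can hardly distinguish a few modest effects from many tiny ones, so the estimate stays near the prior. If yours was flat on the proportion of regions, its mean is 50%, which is about what you got.

Fertility may well be highly polygenic, but this comparison doesn't establish it. Even the 8% depends on the model, because with one effect variance a few large fat loci can push small effects into the zero class. Linkage on a 50K chip also means that nonzero regions aren't a count of causal loci.

The quickest check is to plot each posterior over its prior. Then refit both traits with, say, Beta(1,1), Beta(1,9) and Beta(1,99) priors on the nonzero proportion, checking that chains started far apart agree. I'd expect fat to move modestly and fertility to follow the prior. Even a stable estimate can be inflated when there is one effect variance and few records per SNP, probably because regions enter by fitting noise, which the next check helps to expose.

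To persuade your coauthor, cut fat to 1,700 records and add random noise with about 5.9 times its adjusted phenotypic variance, which lowers heritability to 0.07. Repeat this five to ten times. If the 8% drifts towards 50% with a wide interval, you have reproduced the contrast without changing the genetics. If it stays low and fertility resists the prior changes, a difference is more credible, and you can report the ratio with its interval.

For this week's draft, I'd write: "An estimated 8% of regions contributed to fat percentage under this model. The estimate for fertility (55%) was imprecise, reflecting fewer records and lower heritability, so these data do not establish whether the traits differ in polygenicity." Add both credible intervals and state the prior.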